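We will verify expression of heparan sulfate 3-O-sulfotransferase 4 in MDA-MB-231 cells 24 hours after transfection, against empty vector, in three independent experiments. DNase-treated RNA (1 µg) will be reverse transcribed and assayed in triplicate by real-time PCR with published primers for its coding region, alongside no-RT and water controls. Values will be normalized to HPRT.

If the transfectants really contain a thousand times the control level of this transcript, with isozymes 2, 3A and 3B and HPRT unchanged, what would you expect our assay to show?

Your fluorescence signal reports any double-stranded product or probe target that gets amplified, so the first alternative source is the transfected plasmid, which carries the same coding sequence as the cDNA. It could give a strong signal even with no transcription. However, you treat with DNase, and surviving plasmid would appear in the no-RT wells. If these come up at least five cycles later than the matching samples, DNA contributes only about 3% or less.

The primers could also recognize related isozymes. Since those are unchanged, they could not create an increase, but they could raise the control baseline and compress the ratio. A background equal to the true control signal would turn 1,000-fold into about 500-fold, and it would have to be roughly a hundred times that signal to reduce the result to tenfold. Isozyme-specific primers normally discriminate well, and nothing here suggests that yours do not. A melt curve or gel of the products is a reasonable check.

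Finally, endogenous isozyme 4 may be scarce, making the control Ct late and noisy. That would affect the precision of the ratio while leaving the increase obvious. If the controls fall below the quantifiable range, report a lower bound.

I would expect your assay to show roughly a thousandfold increase after normalization, with the target appearing about ten cycles earlier in transfectants at near-ideal efficiency, HPRT steady, and the no-RT and water wells negative or much later. Without overexpression, that RT-dependent shift would be absent, so the assay will verify the transcript as planned.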